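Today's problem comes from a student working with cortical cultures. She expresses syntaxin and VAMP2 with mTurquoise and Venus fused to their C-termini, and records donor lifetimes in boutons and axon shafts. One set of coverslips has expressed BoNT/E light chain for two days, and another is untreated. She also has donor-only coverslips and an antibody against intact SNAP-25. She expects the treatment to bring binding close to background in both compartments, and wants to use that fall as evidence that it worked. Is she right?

Recall when that expectation fails. With N-terminal tags, FRET reports both post-fusion cis complexes and a bouton-specific pool. Cleaving the unlabelled SNARE clears the first, but the labelled pair stays associated in boutons, probably as binary complexes promoted by the active zone. That leaves hotspots roughly 12–16% bound.

Now look at where her tags are. They sit on the C-termini. Before fusion, one is inside the vesicle and the other is outside the cell, too far apart for FRET. They come together only when the proteins share a membrane in a cis complex. Her probes cannot see the persistent pool, so she is right, and she can proceed as usual.

First, she measures the unquenched lifetime and the background of the fit on her donor-only coverslips.

Second, she fits each bouton and shaft decay with two exponentials, expecting lifetimes near 0.5 and 3.5 ns. Unless her software already models incomplete decay, she multiplies each amplitude by 1 − exp(−T/τ), where T is the pulse interval and τ is that component's lifetime.

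Third, she divides the fast amplitude by the sum of the two. That is her bound fraction.

Fourth, she selects treated and untreated axons with similar, near-endogenous acceptor expression, calibrated by immunostaining, since binding rises with acceptor level.

Fifth, she compares the groups directly. Untreated boutons and shafts should have similar values. After two days without exocytosis, the old cis complexes have had time to clear, so both should be close to background. She adds no allowance for residual bouton binding.

Finally, she confirms loss of intact SNAP-25 with her antibody. If staining and FRET have both fallen, she can conclude that the treatment worked. If substantial FRET remains, incomplete cleavage is a sensible first thing to investigate.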